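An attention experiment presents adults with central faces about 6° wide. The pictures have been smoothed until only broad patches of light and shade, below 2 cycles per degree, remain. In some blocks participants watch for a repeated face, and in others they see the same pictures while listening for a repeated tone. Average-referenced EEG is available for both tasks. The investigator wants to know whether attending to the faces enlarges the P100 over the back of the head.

Start from the fact that scalp voltage is a sum of overlapping sources. Around 100 ms, a simple model is:

occipital voltage = P100 − detail-evoked negativity + noise.

Averaging trials reduces the noise, so the sign depends on the balance of the first two terms. For small, central high-pass faces, the second term may win, the likely reason that O1, Oz and O2 can all dip below zero. Other conditions can outweigh that dip in a combined waveform. One would then read every condition from PO7 and PO8, establish its polarity separately, and cover all peaks without predicting their order in time or height. Evidence from different laboratories is inconsistent, so one's own plots must settle the matter.

Here, smoothing has left only broad shading, and both tasks use the same pictures. With no fine detail to drive the second term, the model reduces to:

occipital voltage ≈ P100 + noise.

The conventional analysis follows directly.

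1. Because the model predicts positivity at O1, Oz and O2, select those electrodes and view each task's grand average to verify it.
2. Because signals of the same sign do not cancel, form the mean (O1 + Oz + O2)/3 for each person and task.
3. Because both tasks need equal treatment, search a common interval of 60 to 140 ms, enlarging it for both if either peak approaches a limit.
4. Because the P100 is a crest, record the height and time of the tallest local maximum, and flag records that have none.
5. Because a later rebound can mimic that crest, make sure each selection falls before the N170 trough at P7 and P8, between 130 and 200 ms.
6. Because everyone performed both tasks, compare the measurements with paired tests.

A reliably greater amplitude in the face task then supports the usual reading that attention enhanced the response.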